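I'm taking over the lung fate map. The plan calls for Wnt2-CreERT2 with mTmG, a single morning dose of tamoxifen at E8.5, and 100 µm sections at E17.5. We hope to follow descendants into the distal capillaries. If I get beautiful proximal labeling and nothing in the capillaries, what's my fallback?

I'd be judging a whole family by whichever members happen to be visible. A marker with patchy reach can erase entire branches. Grafted human neurons come to mind, since some lose their fluorescence and never get picked for recording. My cells would never have turned green at all, but I'd overlook them just the same, and might chase a separate capillary origin.

So my fallback is a reporter comparison. After this pulse, R26R-EYFP tends to label at least tenfold more cells than mTmG, capillaries among them, despite being fainter and sharing its locus. Why is unknown. I'll mate driver heterozygotes with EYFP/mTmG mice, compare siblings by flow cytometry in several litters, and include uninduced controls. Then I'll search anti-GFP-stained EYFP sections for labeled cells that have endomucin and lack VWF.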